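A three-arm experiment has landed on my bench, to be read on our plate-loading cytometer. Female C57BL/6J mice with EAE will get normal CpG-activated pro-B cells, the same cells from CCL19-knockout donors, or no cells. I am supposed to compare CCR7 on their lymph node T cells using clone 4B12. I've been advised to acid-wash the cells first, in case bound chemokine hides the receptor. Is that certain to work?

No, it isn't certain, but I have good reason to expect it to work. In these mice, CCL19 from the transferred cells binds CCR7 and hides it from 4B12, so T cells stain less, and a brief acid wash largely restores them to the control level. Reading from a plate changes none of that. Results do differ between labs, though, so my layout has to show whether it happens in my hands. A single stain would leave me unable to tell covered receptor from lost receptor.

Each mouse therefore gets an acid well and a mock well, plus matching isotype wells. The acid is 0.2 M acetic acid with NaCl. I have 0.5 mM written down for the salt, but stripping buffers normally use 0.5 M, so I'll confirm that in an established protocol beforehand.

Time and temperature aren't worked out. I'll try 30 seconds on ice, within a starting range of 15–60, using a multichannel pipette to keep exposures even, and then flood with neutral buffer. Mock wells get identical treatment without acid, since internalized receptor might come back up while I work. If acid dims the no-cell controls, I'll shorten the exposure.

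Next come 10 minutes of Fc block at room temperature and the CD4, CD8 and CCR7 stain. I'll tabulate percent CCR7-positive for all three arms under each wash.

The knockout arm answers a separate question. If it looks like the no-cell arm without stripping, donor CCL19 is responsible for the dimming, whether by masking or by internalization. The acid-versus-mock comparison is what points to masking.

I expect the recipients of normal cells to be dim in mock wells and near the other two arms in acid wells. On that result, I'll show both sets of wells and report masking by CCL19, with no claim of reduced expression.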